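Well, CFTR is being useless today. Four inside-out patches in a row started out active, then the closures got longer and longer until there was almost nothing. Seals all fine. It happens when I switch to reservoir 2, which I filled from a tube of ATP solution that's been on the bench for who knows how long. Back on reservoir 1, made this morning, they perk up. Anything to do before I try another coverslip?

Replace the solution in reservoir 2 before you use another coverslip. Its ATP has probably degraded. Less ATP slows CFTR opening, and accumulated ADP competes with what remains, giving just those lengthening closures. Recovery on reservoir 1 argues strongly against ordinary rundown.

1. Discard the bench tube, then rinse reservoir 2 and its tubing.
2. Make fresh solution from powder or a frozen, neutralized stock, matching reservoir 1. Typically that means 1 to 2 mM MgATP. Check the pH afterward, and include magnesium if you use the sodium salt.
3. If reservoir 1 contains PKA, check whether reservoir 2 should too, since withdrawing it can also reduce activity reversibly.
4. Prime the line all the way to the outlet, clear any bubbles and confirm that both lines flow equally.
5. On the next patch, switch from 1 to 2 and back, allowing a minute or two in each.

If activity still falls, put some of reservoir 1's solution through line 2. A drop then implicates the line, through poor delivery or residual inhibitor, so replace the tubing. If activity holds, recheck the recipe for solution 2.

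Exclude today's reservoir 2 segments from your analysis, because their ATP concentration is unknown. Single-use ATP aliquots stored at -20 °C and kept on ice once thawed should prevent a repeat.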